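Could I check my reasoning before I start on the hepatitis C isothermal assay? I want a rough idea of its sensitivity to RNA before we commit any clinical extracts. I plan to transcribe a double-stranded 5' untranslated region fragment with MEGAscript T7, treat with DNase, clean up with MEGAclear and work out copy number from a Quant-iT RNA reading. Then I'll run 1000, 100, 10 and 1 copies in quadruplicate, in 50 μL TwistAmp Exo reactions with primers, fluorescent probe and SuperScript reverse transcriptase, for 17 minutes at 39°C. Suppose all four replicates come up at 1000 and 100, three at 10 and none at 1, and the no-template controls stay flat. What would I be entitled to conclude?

Let's start with what could light up the probe. Recombinase amplification works on DNA, so any transcription template surviving the DNase could pass for RNA, and our no-template controls wouldn't reveal it.

How much would we need? Three positives in four implies roughly 1.4 amplifiable molecules per reaction, or about one DNA template for every seven transcripts at the 10-copy level. But T7 typically makes hundreds of transcripts per template, and DNase should cut the DNA at least another hundredfold. That leaves us, roughly, a thousandth of a DNA copy or less in those reactions, which can't explain the signal. A reaction without reverse transcriptase would confirm this cheaply.

Next, we should consider sampling at the bottom of the series. At a nominal single copy, about 37% of tubes receive nothing, so four blanks suggest imperfect single-molecule detection. At 10 copies almost every tube receives target, so the miss suggests we're near the limit.

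We can conclude that the assay detects this RNA consistently at about 100 copies per reaction and often at 10, within 17 minutes. That is a rough analytical sensitivity for clean transcript, short of a formal 95% detection limit, and it justifies moving on to clinical extracts.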